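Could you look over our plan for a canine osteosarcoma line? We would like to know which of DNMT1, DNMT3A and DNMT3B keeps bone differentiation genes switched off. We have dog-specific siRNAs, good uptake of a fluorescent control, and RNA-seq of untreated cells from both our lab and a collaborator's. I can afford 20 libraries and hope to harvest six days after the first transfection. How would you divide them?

The standard split is five libraries per enzyme and five controls, but that assumes your line makes all three. An arm against a missing enzyme yields off-target changes that pass for regulated genes. Human HepG2 illustrates the risk: it has published NSD1 phenotypes, yet about a hundredfold less NSD1 mRNA than TBP, or lower still.

Today, scale both untreated datasets so that protein-coding genes sum to one million. Compare each DNMT with TBP, and question anything below roughly 1.

Next, let your own stock decide. Run RT-qPCR and westerns beside dog cells known to express the targets, which also shows that the antibodies recognise canine protein. Compare raw Ct values with wells lacking reverse transcriptase. Retain a low-RNA target if its correctly sized band disappears with siRNA.

If all pass, split evenly. If one is undetectable, use five libraries each for control, both singles and the double, matching total siRNA, and study the third enzyme elsewhere. Verify depletion before sequencing, and confirm your best differentiation genes with second siRNAs.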